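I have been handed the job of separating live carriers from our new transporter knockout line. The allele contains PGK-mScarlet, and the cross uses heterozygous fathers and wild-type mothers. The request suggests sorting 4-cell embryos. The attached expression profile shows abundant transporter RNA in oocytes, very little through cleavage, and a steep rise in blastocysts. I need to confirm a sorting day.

My instinct is that PGK should work on any day, but its onset can follow the host locus. It appears around eight cells at Pou5f1 and only in blastocysts at Sox2. So when does the embryo itself transcribe this transporter strongly? The oocyte RNA is maternal and tells me nothing about the paternal allele. The blastocyst rise is what counts.

The visible fraction is p = t × d, with transmission t = 0.5 and d the share of carriers I can detect. At four cells I predict d near zero, leaving the dark pool about half carriers. After the rise, p should approach 0.5.

I am extrapolating from qualitative evidence at two other loci, so I need to measure d. I'll image embryos in individual drops beside noncarriers through day 4.5, then genotype them. The sorting day will be the first with clean separation, which may come after the first glimmer.

I'll pencil in day 4.5, check that about half are red, and stain both pools for the transporter, bearing in mind that heterozygotes keep one working copy.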